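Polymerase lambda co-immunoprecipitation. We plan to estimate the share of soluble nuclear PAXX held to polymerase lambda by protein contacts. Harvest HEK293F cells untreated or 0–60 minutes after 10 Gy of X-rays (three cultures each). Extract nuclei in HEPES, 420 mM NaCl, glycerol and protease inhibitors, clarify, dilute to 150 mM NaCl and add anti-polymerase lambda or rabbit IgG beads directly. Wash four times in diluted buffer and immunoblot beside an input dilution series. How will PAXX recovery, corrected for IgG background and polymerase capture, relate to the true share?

Your extraction releases more than protein. Nuclear extracts made in 420 mM NaCl generally contain some DNA fragments from handling, and clarification leaves the small ones in solution. Nothing in your protocol removes them. Dilution to 150 mM then lets abundant Ku load onto their ends. Because Ku recruits both PAXX and polymerase lambda, the two can ride on one fragment without any continuous protein connection, and your washes will preserve that assembly.

This matters if bridged PAXX is comparable to the amount held by protein contacts. That is likely here, since the scarce polymerase can hold only a small share of PAXX, whereas Ku binds DNA ends very tightly. IgG beads do not capture these assemblies, so subtraction will not remove them, and correcting for polymerase capture scales them up too. Irradiation may alter recruitment and extractability, but the untreated samples will contain handling fragments as well.

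In the other direction, high salt and four washes can strip weak, genuine partners. That loss could be substantial, but you cannot assume that it cancels the bridging.

I would expect your corrected recovery to overstate the protein-held share, possibly with most of the signal depending on DNA. Split each extract and compare no treatment with Benzonase plus magnesium, confirming digestion, and separately with roughly 50 µg/mL ethidium bromide maintained through the washes. Use the resistant signal as your estimate of stable, DNA-independent association, recognising that it misses labile contacts and real contacts that form only on DNA.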